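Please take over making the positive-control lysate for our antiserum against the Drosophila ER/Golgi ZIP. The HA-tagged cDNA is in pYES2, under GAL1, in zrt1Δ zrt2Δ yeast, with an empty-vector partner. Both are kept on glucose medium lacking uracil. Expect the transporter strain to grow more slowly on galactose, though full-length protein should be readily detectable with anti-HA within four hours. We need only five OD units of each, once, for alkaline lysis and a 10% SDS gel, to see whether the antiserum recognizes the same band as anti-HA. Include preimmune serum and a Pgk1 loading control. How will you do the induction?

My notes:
Both strains are coming off glucose, which represses GAL1 as well as feeding the cells. If I just add galactose to those cultures, I could spend most of the four hours waiting for repression to lift. An overnight in raffinose without uracil avoids that, and I need a starter culture anyway.

The slower growth on galactose could reflect a burdened ER, or the transporter moving zinc out of the secretory pathway. Over several days that might favour cells with fewer plasmid copies. But I can build the biomass before switching the gene on, and four hours allows only a doubling or so. Five OD units is just 5 mL at an OD of 1, so even complete arrest would leave me plenty. The host's poor zinc uptake doesn't call for a special medium either. These strains already grow in dropout medium, and I'm adding no chelator and measuring no transport.

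Galactose will also change the yeast's own proteins, and animal sera often react with yeast. Could an induced host band pass for the ZIP? It would appear in the empty-vector lane too, provided that culture gets the same sugars, and the preimmune blot will show existing reactivity. The requested controls cover it, with Pgk1 adequate for rough loading.

That leaves the heating after alkaline treatment. The usual boil helps extraction, but it can aggregate a protein with this many membrane spans and strand it at the top of the gel. Full-length protein is expected to be easy to see, so this is a modest risk, though gentler warming costs me nothing.

I'll grow both strains overnight at 30 °C in 2% raffinose without uracil, bring 15 mL of each to an OD near 0.6, add galactose to 2%, and harvest five OD units at four hours. My one precaution is to warm the lysates in SDS buffer at 37 °C instead of boiling. I'm confident that a single ordinary induction will do.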